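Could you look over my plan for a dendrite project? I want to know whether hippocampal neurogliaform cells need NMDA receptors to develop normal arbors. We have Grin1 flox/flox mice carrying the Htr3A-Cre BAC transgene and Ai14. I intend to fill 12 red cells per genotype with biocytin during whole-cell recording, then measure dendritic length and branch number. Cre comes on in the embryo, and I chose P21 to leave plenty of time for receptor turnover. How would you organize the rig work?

Measure an NMDA/AMPA ratio in every cell you fill, and schedule about 48 mutant fills to obtain 12 functional nulls. Despite its early onset, this driver abolishes synaptic NMDA current in only around one labeled neurogliaform cell in four. About half stay within the control range, which would blur any pooled difference in arbors. Waiting from the first week to the third is unlikely to help.

At the rig, block GABA receptors and take the evoked AMPA peak at −70 mV. Add an AMPA antagonist, leave the stimulus alone, and take the NMDA peak at +50 mV. Divide the second by the first, note both amplitudes, and verify a few cells with AP5.

Set your boundary at the minimum ratio in P21 controls of this lineage, probably near 1. Graph length and branching against ratio, distinguishing null, reduced and spared cells. Reconstruct spared cells and nonfluorescent neurogliaform cells too. Normal arbors in both would suggest that any defect is intrinsic to affected cells.

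The expected yield is provisional, so revise the schedule after your first litters.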